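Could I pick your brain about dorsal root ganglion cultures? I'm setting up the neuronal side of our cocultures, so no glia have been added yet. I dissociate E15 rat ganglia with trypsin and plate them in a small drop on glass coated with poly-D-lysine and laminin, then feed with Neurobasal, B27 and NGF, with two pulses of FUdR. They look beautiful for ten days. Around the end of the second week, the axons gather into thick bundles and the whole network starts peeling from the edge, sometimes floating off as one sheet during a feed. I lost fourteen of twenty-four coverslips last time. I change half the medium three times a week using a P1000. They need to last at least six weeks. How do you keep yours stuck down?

My best bet is that the coating is failing as the axons bundle and pull, with feeding finishing the job. Poly-D-lysine and laminin on glass often won't hold for six weeks, so I'd switch to Matrigel and feed more gently.

- Improve the anchorage first. Acid-wash coverslips in 1 M HCl overnight, rinse thoroughly and sterilise. Coat with 0.1 mg/mL poly-D-lysine, rinse, then add cold growth factor reduced Matrigel at about 1:20 for an hour at 37°C. Coat right to the edge, since axons outgrow the plating drop.
- Reduce shear by feeding slowly down the wall with a P200 and warm medium. Twice weekly is usually enough, and the network should always stay submerged.
- Try half the density if bundles run between large clumps, because dense networks pull harder. FUdR also removes cells that help anchor axons, so use only as much as purity requires.

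Next time, compare old and new coatings at two densities, six coverslips each. You should know by week three. Bundling and lifting between feeds points to coating or density, while flat networks tearing during feeds points to handling.

If they still peel, use rat tail collagen gelled with ammonia vapour, or coated Aclar coverslips. A few fine scratches near the rim can also give axons some grip. Add your glia once the FUdR has had about a week to wash out, rather than letting the neurons wait.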